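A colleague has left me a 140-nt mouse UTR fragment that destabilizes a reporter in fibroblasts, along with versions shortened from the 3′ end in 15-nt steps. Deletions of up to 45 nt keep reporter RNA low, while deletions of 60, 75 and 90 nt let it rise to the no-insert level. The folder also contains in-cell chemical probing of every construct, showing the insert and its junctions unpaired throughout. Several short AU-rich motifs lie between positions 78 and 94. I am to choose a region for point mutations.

The natural reading is that the 60-nt deletion removes something necessary. When would I distrust that? I would worry if the cuts left part of a folded domain that could mispair with the functional sequence. Several truncations in a row can then fail even though the domain is dispensable, and removing the rest of it may restore activity.

Here the probing covers the full fragment and every shortened version, and all are unpaired, including their junctions. There is no domain to cut partway through, and the inactive constructs have gained no new pairing. I will take the drop at face value and proceed with ordinary motif mapping.

I will begin by calculating retained activity as (construct − no insert)/(full length − no insert). Both differences are negative for an active destabilizer, so full activity still comes out as one. Control variation will set my cutoff.

The last active construct ends at position 95, and the first inactive one ends at 80. That places the 3′ boundary between them, which fits the location of the AU-rich motifs.

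Next I will trim from the 5′ side until activity falls, then combine the two tolerated trims. Repeated motifs can compensate for one another, so the combined fragment needs its own test. A transcription shutoff time course will tell me whether it still speeds decay, and depleting the relevant decay factor will check that it uses the same pathway as the full fragment.

Then I will mutate the motifs, singly and together, keeping length constant. For any internal deletion, I will include a scrambled replacement and versions with the length restored at either end, to distinguish sequence from spacing. If we later move the fragment, I will keep some flanking sequence and compare it with the full insert at the new site.

My choice for point mutations is positions 78 to 94. The existing 3′ series is sufficient for that decision.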